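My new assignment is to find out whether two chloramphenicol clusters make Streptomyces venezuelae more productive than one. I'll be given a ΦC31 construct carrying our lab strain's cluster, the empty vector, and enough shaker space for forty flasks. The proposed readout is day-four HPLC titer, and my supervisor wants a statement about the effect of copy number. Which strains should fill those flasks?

Parent, empty vector and duplication seem obvious. But the duplication also puts a cluster at attB, and I couldn't tell whether that copy would have done equally well alone. That can happen in Streptomyces, though it hasn't held in every lab, so I'll have to look here.

I therefore need a fourth strain. I'll remove the construct's entire span from the native locus, see that chloramphenicol is gone, and then introduce the construct. Stray ΦC31 insertions could leave me with more copies than I think, so all integrants get qPCR and junction PCR.

Four independent clones of each engineered type in triplicate take thirty-six flasks, leaving four for the parent. I'll compare the spread across clones.

Supposing the duplication helps, the moved single copy decides my wording. If it only restores the empty-vector titer, I'll credit dosage. If it keeps up with the duplication, I'll say one relocated copy is enough. If it lands between, I'll say both changes seem to contribute. The deletion will take longest, so I'll design it today.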